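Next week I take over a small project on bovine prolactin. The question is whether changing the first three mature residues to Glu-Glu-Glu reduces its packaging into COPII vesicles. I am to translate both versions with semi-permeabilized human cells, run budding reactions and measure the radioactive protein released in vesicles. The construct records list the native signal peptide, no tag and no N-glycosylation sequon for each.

Three glutamates just after a cleavage site remind me of Cab45. In the same translation system, that change leaves Cab45 cleaved but keeps the sequon next door from receiving a glycan, so a supposed motif comparison acquires a second variable. Results depend on whose lab is reporting, which is why I would test any similarly arranged protein with PNGase F.

These prolactins, however, have no sequon anywhere. Wild type carries no N-glycan, and the mutant cannot lose one. They are already matched in that respect, so I need no glycosidase lanes or extra cloning. I can follow the standard budding procedure.

First, I will translate both transcripts with radioactive methionine and a single batch of permeabilized cells. I will wash the membranes and use protease protection on a portion, with and without detergent, to identify the processed protein inside the ER.

Second, I will save a known fraction of each membrane preparation as input and divide the remainder. One part will receive cytosol, GTP and an ATP-regenerating system. Another will receive no cytosol, and a third will receive the complete mixture plus dominant-negative Sar1 to block COPII budding.

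Third, I will incubate them together, remove the donor membranes at medium speed and collect vesicles from the supernatant at high speed.

Fourth, I will run inputs and vesicles on the same gel and quantify processed prolactin without saturating the screen. I will also blot for a known COPII cargo and an ER resident, to confirm budding and detect fragmented ER.

Finally, I will divide vesicle signal by input, correct for the fractions loaded and subtract the value from the Sar1-blocked reaction. After repeating this with independent membrane preparations, I will compare the packaging efficiencies of the two constructs exactly as supplied.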